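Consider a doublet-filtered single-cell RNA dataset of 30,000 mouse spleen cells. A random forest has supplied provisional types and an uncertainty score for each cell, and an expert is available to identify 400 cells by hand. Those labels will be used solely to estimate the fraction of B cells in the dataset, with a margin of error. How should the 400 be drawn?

The choice follows from how the count arises. Let the dataset contain N cells, and let yᵢ equal 1 if cell i is a B cell and 0 otherwise. The target is f = Σyᵢ/N.

If cell i enters a sample of size n with probability πᵢ, the sample fraction has expectation Σπᵢyᵢ/n. Giving every cell the same chance, πᵢ = n/N, reduces this to f. Selecting by uncertainty makes the chances unequal and generally biases the fraction, since some types are harder to classify than others.

Uncertainty does matter when a few hundred labels will train a classifier. There, taking cells at its 75th percentile does worse than random sampling, while a marker-based start followed by the most uncertain cells does better. These 400 labels train nothing, so that concern cannot arise.

With k B cells in the sample, the estimate is q = k/n. Because n is small relative to N, its standard error is approximately √[q(1 − q)/n]. Draw 400 cells uniformly without replacement, label them all, and report q with a 95% binomial interval.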